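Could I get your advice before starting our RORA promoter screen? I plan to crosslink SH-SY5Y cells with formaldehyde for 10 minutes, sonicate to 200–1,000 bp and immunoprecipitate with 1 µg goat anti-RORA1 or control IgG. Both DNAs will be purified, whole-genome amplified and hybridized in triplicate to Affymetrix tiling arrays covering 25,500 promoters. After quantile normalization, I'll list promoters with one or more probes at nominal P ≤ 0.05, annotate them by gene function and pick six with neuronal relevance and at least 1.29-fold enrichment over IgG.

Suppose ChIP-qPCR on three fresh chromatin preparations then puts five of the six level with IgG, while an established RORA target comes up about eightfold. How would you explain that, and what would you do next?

The first possibility to consider is that the validation ChIP failed. However, eightfold recovery of an established target shows that the fixation, antibody and qPCR can detect RORA occupancy in these preparations. A general technical failure cannot reasonably explain five negatives.

The second concerns how the candidates were chosen. Even one test per promoter at P ≤ 0.05 would pass about 1,275 of 25,500 with no binding at all. Tiling gives each promoter many chances: with just 20 effectively independent probes, roughly 64% of unbound promoters would pass. The 1.29-fold cutoff adds little protection, because whole-genome amplification of scarce DNA, especially the IgG sample, can easily distort representation that much. Triplicate hybridizations of the same amplified material would reproduce those distortions, and neuronal relevance adds little evidence of binding. This problem is easily large enough to account for five failures in six.

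The third is that qPCR missed real sites. An amplicon a kilobase or more from the responsible probes could do so, which makes the coordinates worth checking. A true 1.29-fold enrichment is also only about 0.37 cycles, so very weak occupancy cannot be excluded, although the screen gives little reason to believe in it.

The likeliest explanation is that the five were false positives from the array, and that much of the remaining list, along with its functional annotation, is unreliable. Before starting, replace the single-probe rule with region-level calling that requires adjacent enriched probes and controls the false discovery rate. Use independent ChIPs, minimal amplification and an identically amplified input reference, and check where the known target ranks. Choose candidates by binding strength before considering function, then validate on unamplified ChIP DNA with peak-centered primers and unbound control regions. The sixth promoter merits follow-up if its enrichment is consistent and falls after RORA depletion.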